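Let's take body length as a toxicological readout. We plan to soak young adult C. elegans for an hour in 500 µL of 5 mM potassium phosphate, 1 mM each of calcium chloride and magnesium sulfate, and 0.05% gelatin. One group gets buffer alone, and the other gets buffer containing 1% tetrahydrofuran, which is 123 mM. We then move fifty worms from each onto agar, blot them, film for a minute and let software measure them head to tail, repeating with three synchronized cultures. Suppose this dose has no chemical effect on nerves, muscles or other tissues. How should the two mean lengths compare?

My first thought is osmotic shrinkage, because a worm's length depends partly on its internal pressure. The buffer is only roughly 15 mOsm, and adding 123 mM tetrahydrofuran raises that to about 140 mOsm. That looks like a large change, and it could act without any chemical toxicity.

But a solute only draws water out persistently if it stays on one side of the barrier. Tetrahydrofuran is small, uncharged and readily crosses lipid membranes, so it should approach equilibrium during the hour and contribute little effective tonicity. Even if it entered slowly, the total would remain below that of ordinary M9 buffer, roughly 300 mOsm, in which worms are routinely handled without obvious shrinkage. To shorten a worm by 5% through roughly uniform shrinkage, I would need it to lose about 15% of its volume, which is implausible here.

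I also wonder about the reverse effect on transfer, when solvent inside the worm might briefly draw water in. However, the same permeability lets it escape quickly from an animal only about 50 µm wide, and both groups are blotted and filmed on the same kind of agar. Any transient swelling should be very small.

With chemical effects on the tissues excluded, I expect the two mean lengths to be essentially the same, at roughly a millimetre, differing only by ordinary sampling and measurement variation.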